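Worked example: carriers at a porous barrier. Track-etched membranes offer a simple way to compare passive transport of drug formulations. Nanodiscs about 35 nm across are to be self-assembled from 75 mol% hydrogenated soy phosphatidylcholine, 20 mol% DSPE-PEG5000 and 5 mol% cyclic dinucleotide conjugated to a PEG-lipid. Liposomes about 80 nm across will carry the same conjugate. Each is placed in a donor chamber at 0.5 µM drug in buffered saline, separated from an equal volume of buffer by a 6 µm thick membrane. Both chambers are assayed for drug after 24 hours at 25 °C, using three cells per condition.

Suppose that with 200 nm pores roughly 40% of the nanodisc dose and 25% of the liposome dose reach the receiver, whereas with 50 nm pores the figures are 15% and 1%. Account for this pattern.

Because the assay counts drug, we should consider whether fragments or shed conjugate are crossing, especially at only about 10 µM total lipid. However, hydrogenated soy phosphatidylcholine is in the gel phase at 25 °C, PEG-lipid stabilises the disc rims, and there is no protein to extract lipid. The same conjugate in liposomes gives only 1% transfer through 50 nm pores, which argues against general shedding or cleavage. Explaining 15% would require substantial disc-specific breakup, which is unlikely under these conditions.

Equal chamber volumes cap transfer at 50%, so the percentages compress differences in rate. Using f = 0.5(1 − exp(−kt)), the 200 nm results give kt values of about 1.6 and 0.7. Discs therefore cross roughly 2.3 times faster, in line with their smaller size and with no need to invoke fast-moving fragments.

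The pattern is best explained by size-dependent diffusion and steric exclusion. Both carriers fit through 200 nm pores, where the smaller discs diffuse faster. At 50 nm, the 80 nm liposomes are essentially excluded, with the 1% reflecting small vesicles, oversized pores or trace free drug. The discs are slowed but still pass, helped by their thin shape and flexible PEG coat. Comparing absolute rates between the membranes would also require their porosities.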